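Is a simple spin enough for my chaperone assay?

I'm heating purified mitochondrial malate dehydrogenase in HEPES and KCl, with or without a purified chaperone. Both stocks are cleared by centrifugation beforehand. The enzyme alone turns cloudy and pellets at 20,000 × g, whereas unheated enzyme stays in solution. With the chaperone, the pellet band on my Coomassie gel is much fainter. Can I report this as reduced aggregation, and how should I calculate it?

Yes, the usual sedimentation assay suits this experiment. Pellets are harder to interpret when cells or mitochondria are extracted with mild detergent, particularly for integral membrane proteins. Incompletely extracted membranes may then sediment alongside aggregates, so one compares extracts with and without sonication before the spin. Your tubes contain purified soluble proteins, with no membranes and no extraction step. Enzyme that clouds the solution and sediments after heating can be read as aggregated.

Keep the enzyme concentration and heating time equal across reactions, and set aside an input sample. Centrifuge all tubes together, collect the supernatants, and rinse the pellets gently. Dissolve each pellet in denaturing buffer to the original reaction volume, then load equal volumes. Divide the enzyme's pellet band by its pellet and supernatant bands combined, and confirm that the two account for the input.

Compare that fraction with and without chaperone across independent reactions, using unheated enzyme as the baseline. A decrease means less sedimentable aggregate. To claim that the protected enzyme is also functional, measure its activity.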